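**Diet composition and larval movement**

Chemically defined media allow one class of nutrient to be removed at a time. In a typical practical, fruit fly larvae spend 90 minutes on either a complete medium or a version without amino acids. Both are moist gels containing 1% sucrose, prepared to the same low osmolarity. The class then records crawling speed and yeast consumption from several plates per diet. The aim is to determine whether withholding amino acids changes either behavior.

Interpretation requires extra care when protein is withheld using 20% sucrose. Ninety minutes of that treatment approximately doubles drinking, and the faster crawling subsides after 15 minutes on water alone. Yeast appetite then cannot identify the cause of the movement, and each measure requires a separate rescue.

Here, both media are moist, dilute and osmotically matched, so neither group faces extra water loss. No rehydration step is needed. Calculate mean speed and intake for each plate, compare the diets directly, and attribute reliable differences to the omission of amino acids.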